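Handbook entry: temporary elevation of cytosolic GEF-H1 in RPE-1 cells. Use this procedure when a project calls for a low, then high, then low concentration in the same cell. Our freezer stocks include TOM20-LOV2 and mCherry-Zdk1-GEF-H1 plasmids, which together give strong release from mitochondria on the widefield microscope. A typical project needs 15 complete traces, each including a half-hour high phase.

1. Insert moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2. The stock anchor suits one-way increases, but tends to aggregate and can leave cargo stranded long after LOV2 has reverted.

2. Mark at least 30 cells. Around half may fail to recover even with the modified anchor.

3. Pilot the whole schedule, because the effects of cargo, expression and exposure length remain unresolved. Start with about 3 µW near 427 nm for 30 minutes, three decreasing steps over 10 minutes, and 33 minutes of darkness. Adjust power against observed release.

4. Record minimum epifluorescence in a region without dense mitochondria or nucleus, then correct for bleaching. TIRF intensities can be too variable to pool between sessions.

5. Score every cell as R = (lit − end)/(lit − baseline), since averages conceal failures. Full recovery gives 1. Verify mitochondrial return and inspect for aggregates.

6. Study downstream reversal only in recovered cells, and report the exclusions. Leftover cytosolic cargo can masquerade as cellular memory.

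7. Image moxBFP last, because exciting it also switches LOV2.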